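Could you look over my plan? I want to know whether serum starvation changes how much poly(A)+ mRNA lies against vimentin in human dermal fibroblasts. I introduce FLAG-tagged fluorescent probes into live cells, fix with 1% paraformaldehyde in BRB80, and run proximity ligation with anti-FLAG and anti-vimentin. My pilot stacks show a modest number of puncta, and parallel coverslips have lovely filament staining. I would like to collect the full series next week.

Ligation counts can depend on the fixative even when the RNA and vimentin images look unchanged. Paraformaldehyde tends to yield fewer puncta than methanol followed by acetone, and BRB80 does not rescue it. Since hybridization is over before you fix, let the protein decide.

Before the series, do this:

1. Rest the loaded cells in growth medium for 15 minutes.
2. Keep your fixation for half the coverslips. Give the others 10 minutes in methanol and 2 in acetone, conventionally at −20 °C, then wash three times in PBS.
3. Titrate both antibodies, beginning two- to twentyfold below immunofluorescence concentrations.
4. In each arm, include untagged probes and cells pretreated with 6 mM acrylamide for 4 hours. Both should be nearly blank.
5. Image about 30 whole cells per fixative, divide puncta by RNA probe volume, and repeat independently.

Adopt the condition with the most specific signal, provided filaments and probe volume hold up. I expect methanol to win without detectable RNA loss, but support across antibodies and cell lines is thin, so measure your own gain.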